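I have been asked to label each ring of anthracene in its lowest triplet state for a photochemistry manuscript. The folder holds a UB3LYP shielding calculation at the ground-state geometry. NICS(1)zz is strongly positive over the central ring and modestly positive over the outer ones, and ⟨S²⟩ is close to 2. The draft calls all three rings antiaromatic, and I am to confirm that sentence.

First I will recompute the shieldings with CASSCF-GIAO, optimized for the triplet, with all fourteen π electrons active in fourteen orbitals. Relative to that treatment, UB3LYP puts triplet NICS(1)zz roughly 10–30 ppm too high in small acenes, enough to make nonaromatic outer rings look antiaromatic. A clean ⟨S²⟩ is no protection. If I cannot afford CASSCF, I will add UHF-GIAO at the same geometry and basis, since it usually errs the other way. Labels that agree can stay. Where modest values straddle zero, I will write "probably nonaromatic" and give both.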